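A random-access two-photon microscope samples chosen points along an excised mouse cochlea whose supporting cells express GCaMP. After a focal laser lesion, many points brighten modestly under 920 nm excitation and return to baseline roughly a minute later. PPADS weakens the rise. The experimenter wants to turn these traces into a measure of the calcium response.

Wounded cochlear epithelium can brighten even when it contains no indicator. Approximately, then, ΔF = C + B, where C comes from calcium and B is indicator-independent. Both last about a minute and fall with PPADS, so neither property isolates C. Removing GCaMP sets C to zero. Therefore, lesion and scan several indicator-negative littermates identically to estimate B, which is intermittent and of uncertain size. Compare background-subtracted changes from the 30-second prelesion baseline, because dividing by dim baselines inflates responses. Infer calcium where ΔF clearly exceeds B and full-frame images localise it to expressing cells.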